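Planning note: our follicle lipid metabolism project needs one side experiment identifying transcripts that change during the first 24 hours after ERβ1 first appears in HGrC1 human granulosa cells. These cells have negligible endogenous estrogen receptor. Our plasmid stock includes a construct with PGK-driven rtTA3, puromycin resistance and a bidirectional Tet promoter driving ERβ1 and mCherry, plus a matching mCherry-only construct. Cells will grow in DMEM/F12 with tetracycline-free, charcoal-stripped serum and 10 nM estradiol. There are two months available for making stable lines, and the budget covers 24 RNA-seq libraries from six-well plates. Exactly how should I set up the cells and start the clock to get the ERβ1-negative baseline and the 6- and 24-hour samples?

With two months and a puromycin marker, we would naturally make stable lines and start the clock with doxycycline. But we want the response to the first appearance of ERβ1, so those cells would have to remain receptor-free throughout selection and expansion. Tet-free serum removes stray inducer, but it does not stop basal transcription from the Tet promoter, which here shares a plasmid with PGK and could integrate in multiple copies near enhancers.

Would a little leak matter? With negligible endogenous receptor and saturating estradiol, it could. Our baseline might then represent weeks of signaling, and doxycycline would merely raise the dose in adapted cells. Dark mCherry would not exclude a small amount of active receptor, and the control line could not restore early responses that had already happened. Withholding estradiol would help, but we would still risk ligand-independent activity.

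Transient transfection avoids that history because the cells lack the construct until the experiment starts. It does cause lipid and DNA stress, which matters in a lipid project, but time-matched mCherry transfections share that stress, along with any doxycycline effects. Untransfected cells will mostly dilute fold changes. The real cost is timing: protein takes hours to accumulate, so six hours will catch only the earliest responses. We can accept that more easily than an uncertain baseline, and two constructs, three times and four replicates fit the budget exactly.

Does doxycycline actually control this promoter in our cells? We have been predicting its behavior from the vector alone, but an immortalized host can bring regulators of its own. No argument from the stated facts would tell us which. A small amount of experimental evidence indicates that HGrC1 was made with a Tet-Off system, whose tTA keeps introduced Tet promoters active without any drug. One well given the mCherry plasmid alone should make that visible.

So a stable line would probably express ERβ1 continuously, well beyond a slight leak. For transient delivery the same activity is useful, since expression should begin as the DNA arrives. Doxycycline is then unnecessary, and might disturb the immortalizing machinery, although that is only an inference.

We should transiently transfect parental cells in estradiol medium without doxycycline, because resident tTA is likely to spoil any stable baseline. Harvest just before adding DNA and at 6 and 24 hours, in four independent experiments. Keep the time-matched mCherry arm, and check fluorescence in parallel wells to learn how much expression has begun by six hours.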